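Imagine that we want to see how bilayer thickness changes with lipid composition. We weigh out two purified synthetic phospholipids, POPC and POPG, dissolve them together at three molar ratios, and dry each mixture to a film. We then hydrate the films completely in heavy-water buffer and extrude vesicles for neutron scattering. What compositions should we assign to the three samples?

Use the mixing ratios. Composition needs following over time when living B. subtilis, blocked in fatty acid synthesis and breakdown, is fed new chains in heavy-water minimal medium. There, clearing old chains and adapting is reported to take five to eight 1:20 passages, so you check GC/MS and growth before harvesting. Our vesicles are assembled entirely from lipids we weighed. They inherit no chains and have nothing to adapt to. Convert the masses to mole fractions, label the tubes, and go ahead with the scattering.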